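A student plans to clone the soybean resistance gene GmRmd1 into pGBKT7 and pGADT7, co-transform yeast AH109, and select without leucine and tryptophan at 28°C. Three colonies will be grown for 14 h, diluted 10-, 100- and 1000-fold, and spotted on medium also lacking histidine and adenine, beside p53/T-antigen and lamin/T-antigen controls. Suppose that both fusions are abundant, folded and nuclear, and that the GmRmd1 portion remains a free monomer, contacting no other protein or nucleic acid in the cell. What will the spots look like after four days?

Growth without histidine and adenine requires the Gal4 activation domain, or a substitute, to be brought to the reporter promoters. A misleading positive with perfect controls would most plausibly come from the GmRmd1 bait activating transcription by itself. The p53 and lamin controls cannot reveal this because neither contains GmRmd1. However, autoactivation requires contact with the transcription machinery, and the GmRmd1 portion here contacts no other protein. That also excludes bridging by a yeast protein, while its lack of DNA binding prevents the prey from reaching the promoters independently.

A second possibility is mistaking background for growth. Leaky HIS3 expression and stored nutrients can permit a few divisions in the densest spot, but the added adenine requirement makes sustained growth very unlikely. The lamin control would show a similar background.

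After four days, the GmRmd1 spots from all three colonies should therefore show no real growth at any dilution, with at most a faint, possibly pinkish film at 10-fold, resembling lamin/T-antigen. The p53/T-antigen spots should grow white to cream, thinning with dilution. All strains should grow on medium lacking only leucine and tryptophan. This would be a true negative for self-interaction.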